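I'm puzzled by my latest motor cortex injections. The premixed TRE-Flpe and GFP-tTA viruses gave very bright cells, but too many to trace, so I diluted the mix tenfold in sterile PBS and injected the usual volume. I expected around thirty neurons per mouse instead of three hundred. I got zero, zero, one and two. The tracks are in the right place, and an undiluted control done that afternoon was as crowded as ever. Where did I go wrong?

You diluted both viruses, and a cell needs enough copies of both for leaky Flpe to start the tTA feedback. Labelling therefore falls nonlinearly. Tenfold less of each can mean a hundredfold fewer labelled cells or worse, so about three at best rather than thirty, close to what you saw.

1. Get the viruses separately and keep GFP-tTA at its original final concentration.
2. Dilute only TRE-Flpe, trying 1:3, 1:10 and 1:30 relative to its original concentration in two mice each. Keep the volume and expression time unchanged. With PHP.eB, a driver:reporter genome ratio near 1:300 is a rough guide for cortex, but other cell types need their own titration.
3. Dilute just before use in low-binding tubes, ideally with 0.001% Pluronic F-68, because dilute AAV sticks to plastic.

If you only have the premix, try twofold and threefold dilutions, which may get you near thirty cells, although they may be dimmer and need anti-GFP staining.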